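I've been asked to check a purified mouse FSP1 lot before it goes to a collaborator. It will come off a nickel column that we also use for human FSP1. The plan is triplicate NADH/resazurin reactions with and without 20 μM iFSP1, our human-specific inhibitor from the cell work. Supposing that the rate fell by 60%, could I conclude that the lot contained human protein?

That inference needs the pure mouse enzyme to be untouched, and my only ground for believing so comes from another setting. Selectivity in cells can appear as a limited concentration window with purified proteins. Above that window, the supposedly resistant enzyme loses activity too, and looks contaminated.

So I need the actual potencies. With resazurin, iFSP1 has an IC50 near 13 μM against mouse FSP1 and 0.33 μM against human. Why it inhibits the mouse protein is unresolved. At 20 μM, I calculate 1/(1 + 20/13), or about 40% remaining, for perfectly clean mouse enzyme. A 60% fall would be no evidence of carryover, and I could throw away a good lot over it. Going up to 30 μM would just inhibit it further.

I'll titrate verified lots of both proteins with our own substrate concentrations, then test near the geometric mean of their IC50 values, probably about 2 μM. Mouse should keep around 86% there and human around 14%. I'll take the acceptable range from independent reference runs, and if the new lot falls between the two species, I'll request an intact mass before blaming the column.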